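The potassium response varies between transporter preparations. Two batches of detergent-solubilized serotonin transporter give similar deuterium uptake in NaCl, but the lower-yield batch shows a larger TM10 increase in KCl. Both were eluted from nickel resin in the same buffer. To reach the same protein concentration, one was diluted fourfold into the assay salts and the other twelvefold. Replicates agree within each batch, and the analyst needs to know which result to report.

Suspect imidazole, since the less diluted batch carries three times as much. Matching carryover between salts within a batch is insufficient. Imidazole can increase this transporter's exchange in K+, including in TM10 and the TM12/C-terminal region, while barely affecting Na+ samples. Agreement in sodium therefore clears neither batch, and averaging retains any bias.

To correct the problem, dialyze both batches into each salt with unchanged detergent and lipids, verify ligand binding, and repeat the labeling. This also removes residual sodium from the potassium samples.

To confirm the cause, divide the eluate's imidazole concentration by each batch's cumulative dilution at equilibration and labeling. Restore those levels to dialyzed aliquots in both salts at matched pH. For each peptide and time, subtract the imidazole-free potassium-minus-sodium difference from the corresponding add-back difference. A remainder beyond the combined replicate error, preferably at consecutive times, indicates bias.

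Report the imidazole-free difference as the ion effect. Do not simply choose the more diluted batch, because the evidence is limited and no safe concentration is established.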